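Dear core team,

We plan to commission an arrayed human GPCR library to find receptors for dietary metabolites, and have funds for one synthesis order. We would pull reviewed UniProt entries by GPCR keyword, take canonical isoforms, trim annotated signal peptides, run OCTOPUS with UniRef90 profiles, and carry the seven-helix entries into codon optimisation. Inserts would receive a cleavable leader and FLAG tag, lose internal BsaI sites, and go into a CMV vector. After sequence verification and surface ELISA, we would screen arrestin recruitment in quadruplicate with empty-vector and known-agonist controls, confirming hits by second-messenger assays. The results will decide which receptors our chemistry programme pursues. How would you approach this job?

With only one synthesis order, the costliest errors are those that remove receptors before any control can reveal the loss. Signal peptides can be mistaken for membrane helices, but you trim the annotated ones and supply a replacement leader. Synonymous BsaI removal leaves the proteins unchanged, and canonical isoforms are a reasonable economy. Surface ELISA will expose poor trafficking.

The seven-helix filter has no such safeguard. OCTOPUS predicts topology from sequence profiles, and real GPCR helices can be awkward to recognise, although findings on how well predictors cope with them vary between labs. The seventh in particular contains conserved polar residues and a proline, so it can be missed or called a re-entrant segment. An unannotated signal peptide or another hydrophobic stretch can also add an eighth. UniRef90 profiles help, but cannot remove features conserved across a family. Since your starting entries are already curated, a count of six or eight is often more likely to be a prediction error than evidence against the receptor. Those receptors would never be made, and every later quality check could still pass.

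The screen carries a separate risk of false negatives. Some receptors recruit arrestin weakly, and many taste and olfactory receptors need accessory proteins or partners. Confirming only hits by second messenger will not recover them, although the clones would remain available for later testing.

I would proceed with one change and one precaution. Use the helix count only to flag entries, deciding inclusion by reconciling your list against GPCRdb and IUPHAR and inspecting disagreements by alignment or structure before ordering. Then record arrestin-negative receptors without a working agonist control as unresolved when choosing chemistry targets. I am fairly confident the strict filter risks discarding real receptors, though I cannot say how many.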